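Can a change of bottle pass for a discovery? Give heart-derived cells the respiration blocker antimycin A, and they may stop dividing with one lot yet carry on with another. The reason is unknown, and a routine stress marker rises with both, giving no warning.

Grow fluorescent gold clusters in albumin, and their brightness depends on the grade you bought. Fatty acids left on the protein help, probably by altering the clusters' immediate environment. The chemistry is unrelated, but both outcomes follow the source of the material.

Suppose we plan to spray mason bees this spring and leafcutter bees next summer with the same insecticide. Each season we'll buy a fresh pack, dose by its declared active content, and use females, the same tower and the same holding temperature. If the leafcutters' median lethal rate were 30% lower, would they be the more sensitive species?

Our comparison changes the purchase along with the subject, and whenever those move together, manufacturing variation can masquerade as biology. The two packs are our two lots of inhibitor. Let the first be 15% weak and the second 20% strong, and equally sensitive species would show nearly that whole difference.

Commercial pesticides can miss their labels by this much, so the ranking would be unproven. Fortunately, we know what to measure. Before each season, assay three portions of the pack by validated chromatography, and dose from the answer. Analyse every spray solution, weigh the deposits, and compare the species on measured concentration multiplied by measured deposit.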